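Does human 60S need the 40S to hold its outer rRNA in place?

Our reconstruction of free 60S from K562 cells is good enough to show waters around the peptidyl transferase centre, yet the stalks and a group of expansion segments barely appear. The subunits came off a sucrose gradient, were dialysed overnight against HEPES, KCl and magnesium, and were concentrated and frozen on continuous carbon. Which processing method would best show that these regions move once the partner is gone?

The usual route is focused classification followed by an argument for flexibility, but classification cannot tell native motion from disorder introduced before freezing. Your dialysis removed the sucrose, and free 60S can then suffer peripheral damage despite a carbon support and a superb core.

Test that at the bench first. Take fresh fractions and, in place of dialysis, dilute them sixfold so that they end up at 12% sucrose and 90–100 mM KCl, with magnesium still present. Work out the diluent as (6 × target − pool)/5, so a 24% pool calls for 9.6% sucrose. Concentrate to around 2 µM, then make a tenfold dilution in sucrose-free buffer right before plunging. The remaining 1.2% is a starting value from sparse evidence, so bracket it and check aggregation and contrast.

Now reconstruct equally sized particle sets from the two preparations and low-pass both to about 6 Å. Also see whether your absent features share one exposed face. If they come back with no 40S present, preparation is the likely explanation. The L1 stalk and expansion segments will probably retain some real blur.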